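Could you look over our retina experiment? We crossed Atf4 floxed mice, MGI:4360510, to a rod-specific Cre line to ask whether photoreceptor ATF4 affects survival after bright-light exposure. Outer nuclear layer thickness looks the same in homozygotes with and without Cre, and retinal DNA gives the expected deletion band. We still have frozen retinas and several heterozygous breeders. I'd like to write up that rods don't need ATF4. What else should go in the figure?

That conclusion could mistake two deficient groups for evidence that ATF4 is dispensable. The cassette in your allele is reported to damage the exon 1 splice donor, making homozygotes null before Cre acts. Your deletion band cannot exclude this. Protein evidence comes only from sensory ganglia in a single colony, so test retina directly.

First, sequence the insertion junctions and align them with the normal gene. Intercross Cre-free heterozygotes, compare the weaned homozygote share with one quarter, and record weight, survival and eye size. Small eyes are a knockout trait and would also confound your measurements.

The deciding experiment is an ATF4 blot of stressed retinas or thapsigargin-treated explants from wild types and Cre-negative homozygotes. Verify the stress with phospho-eIF2α, and require a clear wild-type ATF4 band. Divide the homozygote signal by the wild-type signal, each corrected for background and loading.

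Near one, your comparison stands, provided the mice are normal and Cre removes the protein from rods. Partial expression calls for wild-type controls throughout. Near zero, repeat with a validated allele or rod-targeted knockdown.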